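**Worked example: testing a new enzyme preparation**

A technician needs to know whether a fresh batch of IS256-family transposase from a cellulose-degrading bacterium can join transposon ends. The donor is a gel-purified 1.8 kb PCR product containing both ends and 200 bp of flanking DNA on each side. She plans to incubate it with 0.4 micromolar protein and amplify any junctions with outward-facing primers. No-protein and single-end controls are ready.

The assay can proceed as planned. Donor topology becomes a concern when the substrate is a supercoiled plasmid, on which an active copy-out/paste-in transposase may form no detectable Figure-eight junctions. Such a plasmid should be cut in the backbone before the enzyme is added. Here the donor is a PCR product, which is already linear and holds no supercoils, so no digest is needed. The technician should incubate it with the protein, amplify alongside her controls, and sequence any band whose length equals the two primer-to-end distances plus a short spacer.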